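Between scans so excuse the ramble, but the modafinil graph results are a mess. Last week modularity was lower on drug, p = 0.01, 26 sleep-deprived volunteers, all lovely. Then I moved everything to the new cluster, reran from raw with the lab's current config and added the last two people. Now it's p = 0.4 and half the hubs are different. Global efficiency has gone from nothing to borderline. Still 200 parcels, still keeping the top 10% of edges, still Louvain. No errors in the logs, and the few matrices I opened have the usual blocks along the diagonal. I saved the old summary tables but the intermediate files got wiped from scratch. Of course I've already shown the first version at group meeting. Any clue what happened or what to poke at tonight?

My bet is that the lab's current config changed the denoising, especially global signal regression, ICA noise removal, censoring or filtering. That can reshuffle the strongest edges while leaving normal-looking blocks. Tonight I'd go in this order:

1. Rerun the statistics on the original 26 using the new outputs, and plot their values against the old tables. If they match, the two additions or the group model explain it, so check their motion and drug labels.
2. If they differ, compare global efficiency per scan. It doesn't depend on Louvain, so a change points to the graphs or how they're measured. Check session labels, atlas version and weighted versus binary edges.
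3. Recover the old config from Git or job logs and compare the two. Run two or three of the most changed people with the old settings. If that doesn't restore their values, compare software versions.
4. If efficiency matches but modularity doesn't, check the Louvain resolution and repeat it about 100 times per graph with recorded seeds.

If the old config is gone, try toggling global signal regression first, then ICA. Drug-related artefacts can survive tissue and physiological regression, so edge changes can differ even in direction with and without ICA. Choose the final pipeline on motion and data quality, and report sensitivity to the alternatives. Compare effect sizes at densities of 5 to 20% too, and tell the group the first result is provisional.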